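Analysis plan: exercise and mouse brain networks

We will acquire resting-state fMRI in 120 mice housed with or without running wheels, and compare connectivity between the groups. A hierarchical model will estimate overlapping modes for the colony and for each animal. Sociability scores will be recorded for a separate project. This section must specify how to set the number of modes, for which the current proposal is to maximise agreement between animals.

Every mouse is estimated under a shared group prior, so agreement could partly come from the model itself. In large adult human cohorts, stochastic PROFUMO can give far more consistent connectivity at 100–150 modes than at 25, through either fewer spurious edges or stronger shrinkage, though neither explanation is established. Mice may behave differently, but rewarding shrinkage could hide an exercise effect. We therefore replace the proposal with a workable, unproven procedure.

We will fit 25 and 100 modes with stochastic PROFUMO, after modest smoothing scaled to the mouse brain. Classic PROFUMO can retain only about 40 modes, and changing versions may not be enough. We will therefore count non-empty, non-artefactual modes at both levels, treating animal-to-group map similarity below about 0.1 as noise and above 0.99 as reversion to the prior.

Edges among all retained modes will be Fisher-transformed partial correlations with a Tikhonov parameter of 0.01. We will adopt the larger fit only if its extra modes survive and it predicts sociability better under cross-validation.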